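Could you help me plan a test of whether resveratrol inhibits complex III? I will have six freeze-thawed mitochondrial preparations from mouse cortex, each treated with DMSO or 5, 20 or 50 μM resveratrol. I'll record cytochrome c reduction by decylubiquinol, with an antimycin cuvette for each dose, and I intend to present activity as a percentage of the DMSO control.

Plot the total rate, T, and the antimycin-insensitive rate, B, beside S = T − B at every dose, all in nmol/min/mg. Expect S to fall at 50 μM but not at 5 μM. The loss appears to come from B rising while T holds, so your percentage graph would suggest inhibition that you had not demonstrated, despite the matched blanks.

Run DMSO and 50 μM first. Calculate changes within each preparation, with confidence intervals across the six, and split the loss using ΔS = ΔT − ΔB.

Where B rises and S shrinks, leave out the mitochondria and test resveratrol with cytochrome c, with quinol and with both. A positive result shows a side reaction without excluding inhibition. A negative one still allows a bypass that needs mitochondrial material. Oxygen consumption is worth trying as a first independent readout, though a bypass could influence it too.

For those doses, write that the sensitive rate fell as the insensitive rate rose, and claim neither inhibition nor its absence until independent evidence decides it.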